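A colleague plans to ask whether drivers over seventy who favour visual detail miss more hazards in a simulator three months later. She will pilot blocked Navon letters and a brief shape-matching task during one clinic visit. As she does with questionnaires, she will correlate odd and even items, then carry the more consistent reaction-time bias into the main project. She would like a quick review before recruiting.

The pilot needs a return visit. Her question assumes that drivers keep their relative standing for three months, and a single visit cannot show that.

Her selection rule can go wrong in young adults. Their Navon reaction-time bias holds together within a session but correlates only about 0.4 across a week. Their single-match Kimchi-Palmer reaction-time bias looks worse when halved, yet correlates about 0.7 across the same gap. Older drivers and a longer delay may give different figures, so she needs her own.

I would test 60-75 drivers twice, three months apart, scoring each task exactly as the main project will. For single-match trials, that means median correct local latency minus median correct global latency. She should calculate both split-half and retest correlations, resampling drivers 1,000 times to see their uncertainty.

A score that retests around 0.3-0.4 needs a revised task and another check. I recommend approving the pilot with the second visit added, and carrying forward a score that retests around 0.7, however modest its split-half.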